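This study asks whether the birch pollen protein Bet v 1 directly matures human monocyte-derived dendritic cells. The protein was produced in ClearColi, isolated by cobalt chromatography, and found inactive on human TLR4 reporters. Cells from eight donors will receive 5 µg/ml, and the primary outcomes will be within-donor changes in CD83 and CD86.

Only lots treated with polymyxin B resin will be analyzed, because TLR4 testing misses other bacterial stimulants that this resin can reduce. We will pilot the lightly validated conditions of 200 µl washed resin per milligram, mixed for 8 hours at room temperature. Treated and untreated lots will be titrated at matched concentrations on CD14-rich THP-1 reporters, as synthetic lipopeptide sensitivity alone does not ensure detection. Acceptance requires a signal indistinguishable from buffer at 5 µg/ml. Maturation will then be assessed against identically processed empty-vector material within each donor.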